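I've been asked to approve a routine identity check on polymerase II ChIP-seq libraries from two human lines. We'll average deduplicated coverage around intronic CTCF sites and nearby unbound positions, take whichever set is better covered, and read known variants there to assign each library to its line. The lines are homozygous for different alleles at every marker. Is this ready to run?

Allele-specific binding is the obvious worry, but a homozygous marker has no second allele to hide.

I do notice that we're ranking structurally different sites by a raw count, which can credit one property for another's contribution. CTCF sites can give a two- to threefold bump from input chromatin alone, probably because accessible DNA is easier to recover. If I were inferring polymerase occupancy, that could fool me.

But all I want is reads over markers. A fragment carries its cell line's allele whether it arrived attached to polymerase or as background. The bump may well occur, and would simply give me more usable reads. I'll approve the plan as written: pick the better-covered set, count the alleles and assign the libraries.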